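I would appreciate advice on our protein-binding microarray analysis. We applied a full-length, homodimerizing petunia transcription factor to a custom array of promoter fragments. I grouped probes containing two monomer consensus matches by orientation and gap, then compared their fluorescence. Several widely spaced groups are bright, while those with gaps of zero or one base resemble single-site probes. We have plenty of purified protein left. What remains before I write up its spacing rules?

Keep the tight spacings open. Closely packed subunits can favor one half-site unlike the monomer motif, so their best probes may be filed among your single sites.

Run high-throughput SELEX with long random inserts, and build whole-dimer matrices from enriched seeds and their single-mismatch neighbors, constraining neither half. Scan your bright probes, change any altered half's informative bases in the matrix, and rescan. Matches should fall steeply if that half matters. This behavior is documented in few proteins, so confirm yours by gel shift against a single-site probe.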